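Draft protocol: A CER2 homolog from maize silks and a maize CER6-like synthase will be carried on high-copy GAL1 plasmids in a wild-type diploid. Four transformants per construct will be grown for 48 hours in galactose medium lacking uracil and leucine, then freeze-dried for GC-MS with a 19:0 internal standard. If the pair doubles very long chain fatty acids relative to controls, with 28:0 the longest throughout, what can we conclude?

Comments: That outcome would combine something observed with something not observed, both from a single culture regime. An increase stands as evidence of activity, but an absence may say as much about the conditions as about the proteins.

You could claim that the homolog raises amounts. To add that it leaves length alone would risk underrating it, because 28:0 is this host's own limit, and maize pairs capable of extension give exactly this profile under GAL1. With constitutive expression, glucose and a longer culture they make 30:0, though the cause of the change is unknown. The regime can thus determine whether you see an effect on quantity or on length, and your ceiling would be provisional.

1. Move both genes behind GPD, keeping the wild-type diploid.
2. Grow for 72 hours at 30°C in selective glucose medium, with empty-vector and both single-gene controls.
3. Verify with standards that traces of 30:0 and longer products are detectable.
4. Claim extension if only the pair makes a longer product, and check either outcome in a second diploid.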